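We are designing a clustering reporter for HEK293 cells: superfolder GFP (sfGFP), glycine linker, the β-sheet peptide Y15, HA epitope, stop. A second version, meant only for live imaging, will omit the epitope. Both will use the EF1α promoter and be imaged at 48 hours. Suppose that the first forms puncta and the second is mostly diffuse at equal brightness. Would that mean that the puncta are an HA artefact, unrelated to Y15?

Deleting the last element of a fusion changes two things, since the element disappears and its neighbour becomes the end of the protein. When that neighbour is a short functional sequence, a loss of activity may reflect its new position, and needn't mean that the deleted piece was doing the work.

Here, dropping HA leaves Y15 at the extreme C-terminus, where it assembles sfGFP only weakly. With HA after it, it performs about as well as it does at the N-terminus. Nobody knows why, and the evidence extends only to this cargo and this tail. Still, your supposed result is just what real Y15-driven assembly would give, and calling it an artefact would cost you a working reporter.

To separate the explanations, keep HA and replace a central residue of Y15 with proline, which disrupts the β-strand. If Y15 drives the clustering, this protein should be diffuse, with fluorescence anisotropy near that of untagged sfGFP. Then make start, Y15, glycine linker, sfGFP, stop. It should form puncta and roughly halve the anisotropy with no HA present. Use the same fluorophore throughout, since weak sfGFP dimerization probably helps make the puncta visible, and a monomeric replacement could cluster while looking diffuse.

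For live imaging, either use that N-terminal construct or leave HA in place after Y15, even though you will never stain for it.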